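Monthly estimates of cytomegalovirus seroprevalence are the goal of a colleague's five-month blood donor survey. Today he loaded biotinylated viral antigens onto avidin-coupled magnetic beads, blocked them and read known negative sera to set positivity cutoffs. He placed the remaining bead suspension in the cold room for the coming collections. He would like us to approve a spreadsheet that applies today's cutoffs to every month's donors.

Move the beads to −80°C today, in light-protected portions sized for one run, and never refreeze a portion. Avidin-captured antigens tolerate one freeze-thaw in normal storage buffer.

Fixed cutoffs require a steady response. In the cold room, biotinylated antigens are particularly liable to gain or lose signal over weeks, carrying borderline donors across the threshold and distorting prevalence.

Before approval, compare serum titrations on thawed and unfrozen beads after 24 hours. Since stability over months is poorly documented, also track each antigen with freshly thawed control serum on all plates.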